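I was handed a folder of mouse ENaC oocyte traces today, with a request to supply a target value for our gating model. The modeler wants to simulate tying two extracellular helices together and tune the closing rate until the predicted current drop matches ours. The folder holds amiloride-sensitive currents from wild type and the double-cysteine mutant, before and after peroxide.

These traces arise as peroxide reacts with thiols, linking some and possibly damaging others individually. One unpaired cysteine can produce a large loss that DTT cannot reverse, so normalizing to wild type could inflate our closing rate. I need both single mutants, with DTT reversal. I will also request 1 µM copper sulfate for about 40 seconds on all four constructs, then washout and 10 mM DTT. Copper can link without inhibiting controls, though that evidence covers one pair. I will send the estimate with the least disturbed controls, labeled whole-cell because the linked fractions remain unknown.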